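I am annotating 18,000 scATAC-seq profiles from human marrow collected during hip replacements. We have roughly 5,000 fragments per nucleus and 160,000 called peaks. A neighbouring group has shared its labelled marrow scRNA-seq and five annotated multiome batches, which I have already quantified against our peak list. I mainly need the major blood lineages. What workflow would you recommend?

Each profile comes from sampling a small share of one nucleus's accessible DNA. With 5,000 fragments spread over 160,000 peaks, nearly every entry must be empty. That probably explains why collapsing to genes can improve annotation even when a multiome bridge lets you keep enhancer detail.

Your priority is therefore to requantify both ATAC datasets as gene activity. Use gene bodies extended 2 kb upstream, with matching intervals and normalization.

Next, set up Seurat bridge integration with your neighbours' RNA reference and multiome. Supply an ATAC reduction computed from the multiome's gene activity, project your hip samples onto it, and transfer the lineages.

Your existing peak matrices make a useful control, since this recommendation rests on limited data. Agree on one set of lineage names, then cycle through the five batches, bridging with one and calling the other four from chromatin only. Score each representation by its mean error across lineages, weighted equally, and adopt the better one. Save the peaks for later questions about particular enhancers.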